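Counting dendritic cells by flow cytometry is meant to confirm that a depletion has worked. I've been reading that in inflamed mouse lungs the broad count can stay level despite success. Conventional dendritic cells disappear, while inflammatory ones accumulate and are tallied under the same heading.

A gelatin digestion assay has a milder problem. Cells clear patches where they sit and also remotely, probably by exporting protease in vesicles. Pooling the patches plays down a large remote change. In either assay, the grand total misrepresents categories that go their separate ways.

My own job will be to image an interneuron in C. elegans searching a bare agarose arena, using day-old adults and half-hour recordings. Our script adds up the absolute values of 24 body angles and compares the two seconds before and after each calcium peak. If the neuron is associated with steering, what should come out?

That script produces a grand total too, so any disagreement among its contributors will shrink the signal. Turning is my category of interest, like the conventional cells or remote patches, and undulation is counted with it. These amplitudes are known to tend in opposite directions, which makes the lung the closer match. I expect little net change, and could wrongly rule out a link to steering. Which mode would rise, I can't predict.

To keep undulation and turning from cancelling, I need a trace for each, and signed means or phase tests won't supply that. With no marker to sort by, I'll use eigenworms, the principal components of pooled wild-type postures. I'll reconstruct undulation from the first two and assign the whole remainder to turning. Then I'll sum absolute angles within each mode and average them separately around peaks, leaving out pauses and reversals.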